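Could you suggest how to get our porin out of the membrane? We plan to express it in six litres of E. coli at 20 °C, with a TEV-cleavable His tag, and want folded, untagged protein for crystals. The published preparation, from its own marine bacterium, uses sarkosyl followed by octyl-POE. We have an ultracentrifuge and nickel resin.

The recipe you might borrow comes from another host, and it treats the membranes before extracting them. A preliminary treatment can change what dissolves afterwards, so success in one organism is no guarantee in another.

Here that treatment is sarkosyl. In E. coli it can leave a porin insoluble in detergent that extracts it from untreated membranes, and you could discard good protein as misfolded. The evidence is limited to one porin and the mechanism is unknown, so test yours.

Extract small portions of total membranes with and without sarkosyl pretreatment, starting with 5% Elugent overnight at 4 °C. Spin at 100,000 × g for an hour, and blot equivalent amounts of every supernatant and pellet, including the sarkosyl wash. Keep sarkosyl only if recovery is good. Before scaling up, try tag cleavage in your chosen detergent, because SB3-14 can extract well yet inactivate TEV.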